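Dear colleague,

Things that work slowly look broken if you inspect them when the quick ones finish.

Leaves given genes for a bioplastic are a good example. Fluorescent reporters are brightest after three to five days, but polymer can be undetectable then. With a second delivery of the genes and a harvest on day thirteen, the same construct can yield measurable plastic.

Or take the selection of sugar-binding proteins carried on phages. Perhaps because they grip weakly, each cycle of selection raises their share only modestly. Sample after the usual few cycles and you can miss a rare binder that further ones would reveal. Now to your plan.

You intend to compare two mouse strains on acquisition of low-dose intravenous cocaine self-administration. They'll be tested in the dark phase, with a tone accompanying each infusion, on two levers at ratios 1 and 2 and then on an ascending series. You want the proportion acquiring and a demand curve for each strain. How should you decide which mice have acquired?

You must pick a moment to judge groups that may progress at different rates, and an early one will shortchange the slower. Your counterpart of the polymer, or the rare binder, is a preference for the active lever. Rats on nicotine can take substantial drug without that preference and develop it during escalation, probably because low ratios reward even careless pressing. For mice on cocaine this is only a suspicion, but it would inflate your strain difference. As with the leaves, the later test changes more than time, so keep the rising ratios as well as the extra days.

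Run saline mice of each strain alongside, with the same tone. Define substantial intake as exceeding the upper 95% confidence limit of their mean infusions over three matching sessions, instead of adopting a published number. Send all such mice with patent catheters into escalation. Count those that first achieve 2:1 there, within a prespecified window, as late acquirers, and check my suspicion by comparing acquisition and demand with and without them.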